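Empty lipid-protein nanodisks, with no signalling protein aboard, can increase the number of mouse blood progenitors in culture. Nobody knows why. Anyone comparing loaded disks only with buffer would assign the carrier's share of the growth to the cargo, so empty disks are needed at the same dose.

My other reading concerns rodent malaria parasites. Candidate gene-activating domains are tested by attaching them to TetR, a DNA-binding protein that can drive the reporter unaided. A drug turns the signal off, but it releases the entire fusion from DNA, so even a useless domain can look active.

In both, the means of delivering the candidate produces the very readout used to judge it.

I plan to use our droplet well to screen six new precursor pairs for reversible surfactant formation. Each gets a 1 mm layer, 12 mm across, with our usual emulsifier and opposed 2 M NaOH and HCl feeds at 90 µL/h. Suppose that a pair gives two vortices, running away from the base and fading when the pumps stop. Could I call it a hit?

The precursor pair is my cargo or domain, and the feeds are my disks or TetR. Stopping the pumps resembles adding the drug, because it withdraws everything together. My screen could pass all six pairs even if none made surfactant.

The analogy only raises the doubt. What is known about this well is that opposed molar feeds can make paired vortices without surfactant, possibly through buoyancy. So those vortices would establish neither Marangoni flow nor a hit.

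For each pair, I'll run the complete mixture and omit each precursor in turn, holding feeds and depth constant. I'll measure circulation and clustering separately. With the established surfactant, droplets gather near the base, travel together and partly disperse near the acid. I'll shortlist pairs that show this only when both precursors are present, then check them by tensiometry.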